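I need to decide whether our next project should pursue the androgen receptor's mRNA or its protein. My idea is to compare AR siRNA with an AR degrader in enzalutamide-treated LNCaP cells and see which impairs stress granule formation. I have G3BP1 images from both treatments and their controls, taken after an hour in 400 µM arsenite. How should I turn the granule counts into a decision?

Collect new images before deciding, because above about 100 µM arsenite both treatments can look ineffective. Give 10 µM enzalutamide for 24 hours, then about 20 µM arsenite, adjusted so that control cells form granules with both agents but neither alone. Compare each depletion with its control at 30, 60 and 75 minutes, since knockdown merely slows assembly and catches up near the end. A lag with siRNA alone, when the degrader removes protein but spares mRNA, favors the transcript. Evidence for this window is narrow, so try another siRNA before committing.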